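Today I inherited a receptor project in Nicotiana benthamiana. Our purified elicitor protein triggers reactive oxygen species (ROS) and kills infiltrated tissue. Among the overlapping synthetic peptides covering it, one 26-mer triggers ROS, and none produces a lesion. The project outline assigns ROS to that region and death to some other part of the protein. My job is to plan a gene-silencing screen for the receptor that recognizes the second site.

Before screening anything, I must retest the 26-mer for death as a carrier fusion. The second site rests entirely on nonlethal free peptides, yet a segment that gives only ROS when free can kill when fused. I could spend months hunting a receptor that does not exist.

I will express the segment in E. coli behind a His tag and maltose-binding protein (MBP), both exactly and with four native residues on each side. After nickel purification, the carrier stays on. I will infiltrate at 1 µM, provided a full-length titration puts that well above the half-maximal dose. Each leaf also gets equimolar free peptide, full-length fusion and identically purified MBP. I will score days two to five in three independent experiments.

If the segment fusion kills and MBP does not, I will alanine-scan it, using fusions for death and peptides for ROS. Shared essential residues, confirmed in the whole protein, would justify screening against one epitope. If it fails, I will check its mass and try longer fusions.

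This format effect is documented in just one family, so my side-by-side test has to decide.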